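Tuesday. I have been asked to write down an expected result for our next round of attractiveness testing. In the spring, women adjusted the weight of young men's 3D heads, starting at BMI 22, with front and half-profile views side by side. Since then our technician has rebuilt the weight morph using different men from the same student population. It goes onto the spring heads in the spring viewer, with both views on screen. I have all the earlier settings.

Most people would start by reusing the spring mean, and I think that is right here. I would distrust it if we were switching display format, since two-view 3D tends to come out roughly one and a half BMI units heavier than frontal photographs. But both rounds use the same viewer and views. Only the men behind the morph have changed, and the limited evidence, which comes from photographs, suggests that this matters little. I will enter the spring mean, with its uncertainty, as my prediction and apply no offset.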